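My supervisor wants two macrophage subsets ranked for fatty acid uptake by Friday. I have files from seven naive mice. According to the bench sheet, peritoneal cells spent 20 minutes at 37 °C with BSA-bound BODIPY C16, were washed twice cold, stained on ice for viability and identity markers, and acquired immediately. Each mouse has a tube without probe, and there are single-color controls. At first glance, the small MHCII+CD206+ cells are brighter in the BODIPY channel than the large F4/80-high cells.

I need to be clear about what this brightness represents. Rankings of these subsets go wrong when CD36 stained on cold cells stands in for uptake. That stain favors the big residents and misses the surface receptor that MHCII-high cells gain within 20 minutes of warming. With only that evidence, I would turn to CPT1A, mitochondrial potential and Cd36/Pparg transcripts for a prediction.

Here the signal comes from the fatty acid probe itself, taken up at 37 °C. Any receptor movement during the incubation has already had its effect, and the antibodies added on ice merely identify the cells. I can read the files as an ordinary uptake experiment.

1. I'll check compensation with the single-color controls and exclude any stretches of unstable flow.

2. I'll gate live, single macrophages, then separate F4/80-high residents from MHCII+CD206+ cells using consistent boundaries. The smaller gate needs enough events in every mouse to give a stable median.

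3. I'll confirm that the BODIPY signal is on scale and export its median for both subsets.

4. From each median, I'll subtract that of the same subset in the matching tube without probe, because the populations may differ in autofluorescence.

5. I'll plot the two corrected values for each mouse, joined by a line, and divide the MHCII+CD206+ value by the resident value.

6. I'll average the log ratios, calculate a confidence interval with the mouse as the replicate, and convert back to a fold difference.

If the first impression holds, I'll report that MHCII+CD206+ macrophages took up more BODIPY C16 per cell over 20 minutes in these naive mice. I won't claim that they oxidized it or name the transporter responsible, since neither was measured. The existing files answer Friday's question without further bench work.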